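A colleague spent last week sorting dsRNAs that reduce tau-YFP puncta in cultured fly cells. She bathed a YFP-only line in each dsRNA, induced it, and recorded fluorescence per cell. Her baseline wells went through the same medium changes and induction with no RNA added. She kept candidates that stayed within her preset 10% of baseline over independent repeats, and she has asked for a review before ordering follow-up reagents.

Her filter is sound. Had she normalized to a foreign-gene dsRNA, an accidental match to a fly transcript could have lowered the baseline and concealed similar losses among her candidates. Her baseline wells contained no added RNA, however, so that silencing cannot have occurred there. Candidates that match them have preserved reporter expression within her tolerance, and the ratios need no rescaling. She should rank the retained genes by remaining expression change and order non-overlapping dsRNAs to confirm the effect on puncta.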